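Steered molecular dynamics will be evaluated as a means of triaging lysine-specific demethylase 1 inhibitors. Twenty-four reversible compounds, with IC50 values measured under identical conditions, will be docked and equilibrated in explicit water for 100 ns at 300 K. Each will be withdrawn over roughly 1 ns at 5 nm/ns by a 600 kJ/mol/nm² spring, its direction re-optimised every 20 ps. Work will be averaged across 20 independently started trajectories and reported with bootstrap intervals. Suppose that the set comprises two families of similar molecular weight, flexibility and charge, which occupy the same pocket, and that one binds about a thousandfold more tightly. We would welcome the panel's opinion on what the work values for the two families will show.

A thousandfold affinity difference corresponds to roughly 17 kJ/mol at 300 K. Withdrawal at 5 nm/ns is far from equilibrium, so the work will greatly exceed the binding free energy, probably reaching hundreds of kJ/mol, and will depend on speed.

The question is whether that dissipation could obscure the family ranking. It would need to be systematically greater for the weaker binders, as it might be if they were larger, more flexible, differently charged or leaving another site. These families are matched in those respects and pulled identically, so drag should add a broadly similar amount to both. The stronger contacts of the tighter family must still be broken, and generally resist fast pulling more. Averaging 20 trajectories reduces each compound's random error about 4.5-fold, and comparing families averages it further.

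We therefore expect the tighter-binding family to show higher mean work, with possible overlap between individual compounds. The gap need not equal 17 kJ/mol, but it should provide the coarse ranking that triage requires.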